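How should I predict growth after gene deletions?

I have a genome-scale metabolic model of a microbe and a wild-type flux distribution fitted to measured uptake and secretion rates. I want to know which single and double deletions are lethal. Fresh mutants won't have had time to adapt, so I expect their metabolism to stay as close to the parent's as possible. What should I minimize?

Fluxes like yours come from fitting rates to reaction equations whose scale somebody chose freely. Multiply an equation by ten and its flux falls tenfold, with identical chemistry. Summing absolute or squared flux changes, as MOMA does, therefore weights reactions arbitrarily, and equivalent models can disagree about lethality.

Use Minimization of Metabolites Balance (MiMBl), which compares metabolite turnovers, where that factor cancels.

1. Split reversible reactions into nonnegative directions in both the stoichiometric matrix S and your reference w.
2. Define each intracellular metabolite's turnover as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ, cofactors included.
3. Minimize Σₘ|tₘ(v) − tₘ(w)|, subject to Sv = 0, your bounds, and zero flux through deleted reactions.
4. Hold that optimum and break ties by minimizing Σ|vᵢ − wᵢ|/|wᵢ| over nonzero wᵢ. The biomass flux gives growth.

To verify your code, multiply a few equations by 100 and divide their bounds and reference fluxes by 100. Growth and distance should stay put. Evidence for biological accuracy is limited, so also check mutants whose phenotypes you know.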